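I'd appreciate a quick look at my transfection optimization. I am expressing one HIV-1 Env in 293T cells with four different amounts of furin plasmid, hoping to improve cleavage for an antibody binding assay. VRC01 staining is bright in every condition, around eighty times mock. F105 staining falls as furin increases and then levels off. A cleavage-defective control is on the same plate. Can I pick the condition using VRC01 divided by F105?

Yes, that ratio suits your experiment. It becomes unreliable when a shielded CD4 binding site leaves both antibodies near background, making cleaved Env look unprocessed. With VRC01 at eighty times mock throughout, your Env has no such problem.

Subtract mock from each signal, divide VRC01 by F105, and plot the result against furin dose beside the cleavage-defective control. Take the smallest dose on the plateau and repeat it in a fresh transfection. Treat the ratio as a relative indicator, since it does not give the percentage of Env cleaved.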